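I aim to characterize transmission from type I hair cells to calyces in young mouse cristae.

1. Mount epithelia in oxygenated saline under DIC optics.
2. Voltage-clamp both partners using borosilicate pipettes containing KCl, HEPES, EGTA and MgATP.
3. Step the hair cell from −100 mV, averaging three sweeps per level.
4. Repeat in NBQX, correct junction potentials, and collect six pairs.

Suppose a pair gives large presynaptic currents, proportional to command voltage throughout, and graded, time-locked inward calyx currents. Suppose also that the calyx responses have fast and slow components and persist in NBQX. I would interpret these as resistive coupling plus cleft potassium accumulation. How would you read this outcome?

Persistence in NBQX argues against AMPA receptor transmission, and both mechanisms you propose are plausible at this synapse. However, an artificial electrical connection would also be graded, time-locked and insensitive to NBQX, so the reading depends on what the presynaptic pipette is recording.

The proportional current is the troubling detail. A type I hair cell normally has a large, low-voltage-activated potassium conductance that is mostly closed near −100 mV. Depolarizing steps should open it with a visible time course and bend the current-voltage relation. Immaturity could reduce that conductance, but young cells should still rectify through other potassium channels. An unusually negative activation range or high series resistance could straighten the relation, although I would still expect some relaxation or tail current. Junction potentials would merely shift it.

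The electrode is behaving as a plain resistor, most simply because its seal has failed. Where would that large current go, and what would carry it? The pipette contains KCl and sits against the calyx that wraps the hair cell, so positive-going steps would push potassium onto the postsynaptic membrane. Larger steps would deliver more, shifting the potassium equilibrium potential and drawing inward current for as long as the step lasts. An abrupt onset followed by slower build-up and channel relaxation could supply your two components, with no AMPA receptors involved.

I would treat this outcome as a probable artefact of pipette potassium and withhold the transmission interpretation. Go back to the raw presynaptic records for these very sweeps, before averaging or leak subtraction, and require both membrane capacity transients and voltage-gated currents. Exclude sweeps that lack them, and interpret fast and slow calyx components only where the hair cell recording is demonstrably intact.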